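Dear student,

Whenever we make a common trait compulsory, we lose the real cases that lack it.

People hunting the mutation behind a heat-sensitive cell line often keep only small changes in essential genes. Yet heat can make a normally dispensable protein necessary, so the culprit may be a completely broken gene that their filter discarded.

Likewise, biochemists may insist that two proteins each pull the other out of an extract before accepting them as partners. Real partners often manage only one direction, possibly because the tag used for capture is buried. Both rules leave a deceptively uniform set of survivors.

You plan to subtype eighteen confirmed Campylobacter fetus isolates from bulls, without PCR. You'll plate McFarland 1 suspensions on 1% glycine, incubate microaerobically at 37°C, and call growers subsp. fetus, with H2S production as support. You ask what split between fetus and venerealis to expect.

Your compulsory trait is glycine sensitivity. Tolerant venerealis would vanish like the broken gene or the one-way partner. I can't predict the split, but it will probably overstate fetus. H2S won't warn you, since venerealis biovar intermedius produces it too.

As it happens, venerealis can tolerate up to 1.1% glycine, so growth at 1% cannot establish fetus. Try duplicate plates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, checking the cutoff with genetically typed strains of all three kinds. Reserve "presumptive fetus" for growth above 1.1%, and send presumptive venerealis away for genetic confirmation.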